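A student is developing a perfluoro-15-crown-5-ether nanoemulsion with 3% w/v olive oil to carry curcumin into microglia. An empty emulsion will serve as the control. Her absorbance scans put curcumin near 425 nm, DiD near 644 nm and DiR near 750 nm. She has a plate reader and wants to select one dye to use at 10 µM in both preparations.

1. Do her scans show that either dye will work?

No. They address direct absorption and energy transfer, but molecules crowded into one droplet can interact in other ways.

2. What should she predict?

Curcumin should lower the DiD signal, mimicking reduced uptake, while closely related DiR stays about as bright as its control. This prediction has narrow support and needs checking.

3. How should she decide?

She should read identically prepared loaded and empty emulsions across matching dilutions at fixed gain. A dye passes when (loaded − blank)/(empty − blank) equals 1 within between-batch variation. Otherwise, each emulsion needs its own calibration.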